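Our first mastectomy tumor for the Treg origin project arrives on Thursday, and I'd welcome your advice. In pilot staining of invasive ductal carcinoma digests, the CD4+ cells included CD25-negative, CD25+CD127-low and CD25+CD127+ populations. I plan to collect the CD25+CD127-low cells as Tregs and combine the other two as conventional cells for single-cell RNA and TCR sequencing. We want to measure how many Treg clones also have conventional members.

Collect three tubes on Thursday. Your CD25+CD127+ tumor cells may be activated and Treg-like, with many clones in common with Tregs. Combining them with CD25-negative cells could create apparent Treg–conventional sharing where there is none.

Sequence each population separately. Because few tumors have been characterized this way, check whether FOXP3, CCR8, LAYN and CTLA4 place the double-positive cells nearer that patient's Tregs than the CD25-negative cells. Report all three pairwise Morisita–Horn similarities, plus the fraction of Tregs whose clones occur in each other tube. Pool only as a sensitivity check.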